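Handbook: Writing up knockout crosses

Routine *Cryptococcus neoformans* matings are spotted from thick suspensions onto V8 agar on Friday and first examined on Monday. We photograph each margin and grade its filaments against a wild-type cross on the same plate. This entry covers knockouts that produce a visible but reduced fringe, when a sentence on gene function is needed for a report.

Nobody sees these crosses on their first day. Losing a repressor can bring filaments out within about 8 hours and still leave a poor margin by Monday, so the grade cannot establish function.

1. Repeat with equal partner numbers and matched totals, diluted enough to separate cells without stopping wild-type filamentation. Crowding obscures the interior.
2. Run each mixture down a tilted slide bearing a thin V8 agar film. Hold at 26°C, humid and identically lit, to keep the comparison fair.
3. Inspect near 8–9 hours, while wild type is almost bare, to catch onset. Return at 18 and 44 hours.
4. Count filaments per microcolony in comparably sparse interior fields at 100–200×. Even slide edges can mislead later on.
5. Write "represses" if the knockout starts sooner and has more interior filaments. A delayed start with fewer supports "promotes".

This reversal may not hold in every background, and experience elsewhere is mixed. Test your conclusion with an overexpression strain, which should shift the other way.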